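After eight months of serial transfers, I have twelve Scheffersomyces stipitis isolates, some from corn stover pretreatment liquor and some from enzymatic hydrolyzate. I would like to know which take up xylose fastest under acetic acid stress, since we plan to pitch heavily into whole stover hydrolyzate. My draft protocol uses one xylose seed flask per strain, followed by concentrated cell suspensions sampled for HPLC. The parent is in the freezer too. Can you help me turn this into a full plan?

The most valuable change is to give every strain a glucose seed flask as well. In whole hydrolyzate, your yeast will consume glucose and then have to induce xylose metabolism while stressed by acid. Your transfers may have improved this switch without raising the induced rate. Xylose seed would hide that gain, while glucose seed alone could hide a gain in induced capacity. The sugar that dominated during adaptation will not tell you which to expect.

1. Grow all twelve isolates and the parent in replicate on defined medium with 50 g/L glucose, and on the same medium with 50 g/L xylose instead.
2. Collect cells at the same growth stage, checking that sugar remains, because running out of glucose can lift repression. Wash in sugar-free buffer and pitch promptly at an optical density of 40–50.
3. Ferment 70 g/L xylose with 0, 5, 10 and 15 g/L acetic acid at equal pH and aeration. The flasks without acid distinguish better switching in general from switching that withstands acid. Expect acid to slow glucose-grown cells more.
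4. Calculate q = fall in xylose concentration / (elapsed time × mean biomass concentration). Use one window, beginning at pitching to include the lag and closing before any flask exhausts its xylose. Record ethanol yield.
5. Make two rankings against the parent, one per seed sugar. Divide glucose-grown q by xylose-grown q for a switching index, where a value near one means the switch costs little. Do not pool without testing the strain × preculture interaction.
6. If the lists differ, use the glucose-grown list for your process. The other applies to induced cells entering low-glucose liquor.
7. Run the finalists in real stover hydrolyzate, measuring volumetric as well as specific rates, since fast cells may still grow badly there.

Support for rank reversal is limited and its mechanism is unsettled, so let your two lists show whether it occurs here.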